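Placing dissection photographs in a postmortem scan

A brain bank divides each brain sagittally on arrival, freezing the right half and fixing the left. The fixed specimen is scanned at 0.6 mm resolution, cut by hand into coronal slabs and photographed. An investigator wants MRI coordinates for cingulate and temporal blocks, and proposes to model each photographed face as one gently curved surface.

A single surface can fail when a slab contains both hemispheres. They apparently shift against each other between scanning and cutting, which calls for separate fits blended at the midline. Here, only one hemisphere was scanned and sliced. There is no second half to move against it, so the proposed model is appropriate, including for the cingulate block.

Begin by making one 3D mask of the specimen. Convert each photograph to grayscale and downsample it to 0.6 mm. Compute modality independent neighborhood descriptors, which record how similar each pixel is to its eight neighbors. The cost is the summed Euclidean distance between descriptors in the photograph and the resampled MRI. Minimize it with a bounded, gradient-free optimizer in four stages.

1. Explore rigid poses across about 20 mm of depth and 30° around each axis, refining the best candidates from coarse to fine resolution.
2. Estimate a 3D affine transformation to absorb overall changes in shape.
3. Spread about 32 control points evenly over the face and fit their in-plane displacements, interpolating with Gaussian radial basis functions.
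4. Refine all three displacement components together, allowing about 7 mm in depth. An isolated hemisphere still bends under the knife, and in-plane warping cannot correct that curvature.

After every stage, draw the photograph's gray-white boundary over the resampled MRI. A different pattern of folds suggests an incorrect depth. Inspect the Jacobian as well, where local expansion or shrinkage of around a tenth is plausible. Because a convincing overlay does not establish accuracy, measure the remaining error with independent landmarks.

Finally, pass the block outlines through the fitted transformation. If histology follows, refine each section directly against MRI within about 2 mm of depth, as sections come from below the photographed face. Keep that refinement linear where possible, since featureless tissue encourages exaggerated warps.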